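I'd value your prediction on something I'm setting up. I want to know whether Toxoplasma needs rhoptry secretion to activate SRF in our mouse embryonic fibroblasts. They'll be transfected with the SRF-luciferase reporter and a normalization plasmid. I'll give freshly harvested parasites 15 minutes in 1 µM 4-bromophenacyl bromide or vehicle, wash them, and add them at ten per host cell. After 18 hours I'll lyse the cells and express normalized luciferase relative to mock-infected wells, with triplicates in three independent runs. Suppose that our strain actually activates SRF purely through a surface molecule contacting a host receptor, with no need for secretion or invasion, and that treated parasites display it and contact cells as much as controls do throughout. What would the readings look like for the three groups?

Pretreatment with 4-bromophenacyl bromide blocks rhoptry discharge and therefore invasion. Under your supposition, neither is part of the signal. The receptor only needs to meet the surface molecule, and both parasite preparations present it equally.

I did wonder about the 18-hour incubation, since control parasites will invade and divide while treated ones stay outside. That would matter if it changed the amount of receptor contact, but you've specified equal contact throughout, and parasites multiplying inside a vacuole add nothing to a purely surface signal. Drug reaching the fibroblasts should be negligible too, because you start at only 1 µM and wash the parasites before adding them. The normalization plasmid will absorb ordinary differences in transfection and cell recovery.

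I would expect mock wells to sit at 1 by definition, vehicle-treated parasites to give a clear increase, and drug-treated parasites to give about the same increase, within experimental scatter. The exact fold change can't be predicted, but that pattern would correctly indicate that rhoptry secretion is unnecessary for SRF activation.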